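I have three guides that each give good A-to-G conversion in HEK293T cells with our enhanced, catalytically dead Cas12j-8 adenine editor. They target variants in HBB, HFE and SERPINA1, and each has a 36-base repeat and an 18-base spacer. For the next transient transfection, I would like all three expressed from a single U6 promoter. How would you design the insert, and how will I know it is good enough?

In HEK293T cells, enhanced RuvC-dead Cas12j-8 editors can edit three sites from a simple repeat-spacer array about as well as from individual guides. Biochemistry suggests otherwise, since Cas12j needs RuvC to cut up its guide precursor in vitro, but designing around that would add parts you probably do not need. Even a 3′ HDV ribozyme appears dispensable.

1. Clone U6, repeat, HBB spacer, repeat, HFE spacer, repeat, SERPINA1 spacer and terminator. The insert takes 3 × 54 bases plus about seven for starting and stopping, or 169 before cloning ends.
2. Because support comes from few spacer sets, test yours in replicate against each single guide and all three plasmids pooled. Fix the editor amount and total guide DNA.
3. Divide array editing by control editing at the same adenine. Matching the pool within replicate scatter is good enough.

A shortfall shared by array and pool suggests dose or competition for editor. Only a shortfall unique to the array justifies trying unproven remedies: first another spacer order, a closing repeat or a 3′ ribozyme, and afterwards internal tRNAs.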